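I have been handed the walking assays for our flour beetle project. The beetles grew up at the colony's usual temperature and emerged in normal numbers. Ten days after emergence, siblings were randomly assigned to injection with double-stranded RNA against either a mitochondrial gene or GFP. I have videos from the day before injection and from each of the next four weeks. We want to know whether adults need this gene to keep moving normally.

A walking score reflects both how an animal was built and what has happened to it since, so I need to establish when silencing could have started. With an inherited hairpin, it can start long before the intended induction. For instance, flies carrying nSyb-Gal4 and trimethoprim-stabilized Gal80-DD are only partly repressed at 25°C and can emerge already damaged. I would rear those on 1 mM trimethoprim at 18°C, shift them to plain food at 25°C on emergence, and check their cells and day-1 climbing.

These beetles first met the RNA through a needle as ten-day-old adults. Nothing was present to silence the gene earlier, so repeating the work with cooler rearing would gain nothing.

I will analyze the videos as they stand. I will calculate each beetle's change in speed from its own baseline and compare the groups over time, allowing for repeated measurements and recording deaths. The GFP group accounts for the injection itself. Subject to the ordinary checks on knockdown and specificity, a greater decline in the targeted group indicates an adult requirement.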